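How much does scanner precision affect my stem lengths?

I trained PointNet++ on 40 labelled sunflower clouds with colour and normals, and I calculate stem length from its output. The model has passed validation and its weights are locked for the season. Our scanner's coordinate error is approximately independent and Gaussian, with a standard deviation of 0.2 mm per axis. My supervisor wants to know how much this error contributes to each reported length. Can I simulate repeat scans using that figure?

Best answer: Yes, and 0.2 mm is the right amount.

Make a few hundred copies of each cloud. In each copy, add an independent Gaussian draw with that standard deviation to every coordinate, while the cloud is still in millimetres. Run your entire usual pipeline, including scaling and normal estimation, and report the standard deviation of the resulting lengths for each plant. Hold the pipeline's other random choices fixed so that they do not inflate the estimate.

You may have seen advice to use vastly more noise on datasets like yours. That applies during training, when a network with only a few dozen plants overfits. Scrambling coordinates by several percent of plant height, with colours and normals preserved, can help it generalise, probably because positions become hard to memorise.

Your weights are locked, so nothing is being learned from these copies. You are propagating a known measurement error, and exaggerating it would describe a scanner you do not own. Just state that your estimate covers coordinate noise and excludes occlusion and systematic labelling errors.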